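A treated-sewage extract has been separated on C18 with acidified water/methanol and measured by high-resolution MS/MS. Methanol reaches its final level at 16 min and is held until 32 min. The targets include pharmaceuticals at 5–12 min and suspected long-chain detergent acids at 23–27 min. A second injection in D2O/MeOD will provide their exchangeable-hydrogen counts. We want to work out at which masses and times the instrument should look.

The masses follow from bookkeeping. Each of n hydrogens on O, N or S gains 1.00628 on exchange. Adding a deuteron makes the positive-ion offset (n+1) × 1.00628, while removing one makes the negative-ion offset (n−1) × 1.00628.

The times depend on how a compound leaves the column. During a steep gradient, rising solvent strength soon overtakes a modest difference in retention, so ±0.4 min is a reasonable start for the pharmaceuticals. During the hold, nothing rises to compensate, and solvent differences can accumulate into minutes. This explanation is plausible but unproven, and pKa arguments can give the wrong direction.

The direction comes from experience, so far on one column type: long-tailed surfactants can advance by up to about 10 min, sharpening near the gradient's end. Copied windows would open after they had gone.

The late window must therefore cover both moved and unmoved peaks. Acquire and match from 16 − 2 = 14 min to beyond 27 min, searching 16–19 min first. Confirm pairs by mass, fragments and homologue behaviour, and narrow the window only after running late standards in both eluents.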